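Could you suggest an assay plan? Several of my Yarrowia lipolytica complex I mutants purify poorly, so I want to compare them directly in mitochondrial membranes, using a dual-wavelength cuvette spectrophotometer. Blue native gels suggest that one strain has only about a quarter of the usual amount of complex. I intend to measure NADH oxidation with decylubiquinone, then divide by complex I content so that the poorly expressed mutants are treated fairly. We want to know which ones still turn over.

Replace NADH with deamino-NADH (dNADH) as your electron donor. Your membranes contain the alternative dehydrogenase NDH2, which reduces decylubiquinone with NADH and is insensitive to piericidin A. It can make an inactive mutant seem both functional and resistant, but it barely uses dNADH. Keep this donor if you later purify the mutants, since variable amounts of NDH2 can persist through nickel-affinity and size-exclusion columns.

1. Warm 20 mM Tris-HCl (pH 7.5) with 250 mM sucrose to 32 °C. Add membranes, permeabilized with alamethicin, at a concentration that gives linear traces.
2. Add 200 µM decylubiquinone to paired cuvettes, one containing 1 µM piericidin A. Include wild type.
3. Start with 200 µM dNADH and record A340 minus A380.
4. Calculate µmol/min/mg as |ΔA/min| / (4.81 mM⁻¹ cm⁻¹ × path in cm × membrane protein in mg/mL).
5. Repeat with NADH. Piericidin-insensitive activity unique to this donor indicates NDH2. Do not simply subtract inhibited rates, because a quinone-site mutant may be truly resistant.
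6. Take inhibited wild type with dNADH as your baseline. A mutant that matches it and does not respond to piericidin has no detectable activity. If its inhibited dNADH rate is clearly higher, test for resistance by titration.
7. Measure content separately with 100 µM dNADH and 500 µM acetylpyridine adenine dinucleotide (APAD⁺), including piericidin and alamethicin. Follow A400 minus A450, using 3.16 mM⁻¹ cm⁻¹.

Normalize only the rates that clearly exceed baseline. For your strain with a quarter of the normal content, the division would multiply background by four and could suggest turnover where there is none. Report its uncorrected rate and its content side by side.

Finally, an inactive mutant does not prove that the residue is catalytic. Even assembled enzyme can lack a functional N2 iron–sulfur cluster, so that claim needs spectroscopy or a structure.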